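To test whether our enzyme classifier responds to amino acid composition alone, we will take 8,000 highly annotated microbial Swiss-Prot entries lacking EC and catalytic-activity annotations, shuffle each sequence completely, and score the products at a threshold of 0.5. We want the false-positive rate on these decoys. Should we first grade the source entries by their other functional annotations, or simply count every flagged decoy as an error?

Selecting entries by what their records omit normally calls for caution, because unlabelled positives slip in and correct detections get counted against the model. Among intact Swiss-Prot proteins chosen this way, some are enzymes described only by name, family or Gene Ontology term, and they tend to inflate the apparent error.

That requires working enzymes among the sequences actually scored. A complete shuffle keeps composition but destroys the residue order on which a fold and an active site depend. Whatever its parent did, a decoy is negative by construction, so grading the parents would change no label.

Take the second option. Divide the number flagged by 8,000, attach a confidence interval, and report the result as the false-positive rate on shuffled sequences.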